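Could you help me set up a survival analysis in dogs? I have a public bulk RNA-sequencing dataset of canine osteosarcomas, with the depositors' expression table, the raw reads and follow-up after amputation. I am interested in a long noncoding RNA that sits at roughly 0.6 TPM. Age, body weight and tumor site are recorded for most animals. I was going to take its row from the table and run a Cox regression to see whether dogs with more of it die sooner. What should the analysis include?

The most valuable addition is a second quantification of the same tumors. At 0.6 TPM, your transcript probably has few reads, so decisions about exon boundaries and ambiguous reads may matter as much as real differences between dogs. Standard pipelines can correlate at only about 0.4 for such a gene, enough to change a survival conclusion. Trying another logarithm or pseudocount leaves the dogs in the same order and will not help.

1. Find out how the deposited table was made. Then process the raw reads separately, for example with Salmon and another annotation if the depositors used STAR gene counts. Confirm that both annotations contain your gene.
2. Write down which source is primary before you look at survival.
3. Match primary tumors by dog, and by library where possible. Keep animals with both values and complete clinical data.
4. Put each source on a log2(value + 1) scale, unless it is already logged. Calculate Spearman and Pearson correlations and the share of dogs falling on the same side of the median. Chance alone gives about half.
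5. Within those dogs, convert each source to z = (x − mean)/SD. Hazard ratios per log unit would not be comparable.
6. Fit the same Cox model twice, using continuous z, age, weight and site. If site violates proportional hazards, stratify both fits by site.
7. Present both hazard ratios, their intervals and the agreement statistics, with pipeline and annotation versions.

If direction and size are similar, call the association robust to the processing tested. Otherwise, retain your primary estimate and describe it as processing-sensitive, even if the other has the better p-value.

The evidence behind this advice is narrow and comes from human tumors, so step 4 is how you learn whether it matters for your gene. The comparison cannot identify the more accurate pipeline, and replication will take different dogs.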